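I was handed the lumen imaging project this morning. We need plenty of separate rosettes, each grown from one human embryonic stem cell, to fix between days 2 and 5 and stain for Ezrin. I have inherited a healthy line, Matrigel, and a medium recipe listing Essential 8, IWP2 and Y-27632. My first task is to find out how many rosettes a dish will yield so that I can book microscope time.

I need sparse seeding to keep the rosettes clonal, but that is where Y-27632 alone stops being enough. Packing in more cells to cover the losses would invite aggregation. What this recipe lacks is albumin, since Essential 8 supplies none. Pairing it with the inhibitor should bring survival near what 10% CloneR offers, although the mechanism is untested.

I will dissolve 100 mg bovine serum albumin in 10 mL medium to make 1%, sterile-filter it, and bring it to 10 µM Y-27632 and 2 µM IWP2. Each dish gets 3,000 cells in that medium, mixed 1:1 with Matrigel, plus 3 mL on top once the gel has set. The albumin comes out a day later, while both inhibitors stay for now. I expect lumens to start opening around day 3.

Other groups have had mixed results, so before booking anything I will count day 5 rosettes with and without albumin, three dishes each. I will also mix fluorescent and unlabelled cells in a spare dish, where mosaic rosettes would expose aggregation.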